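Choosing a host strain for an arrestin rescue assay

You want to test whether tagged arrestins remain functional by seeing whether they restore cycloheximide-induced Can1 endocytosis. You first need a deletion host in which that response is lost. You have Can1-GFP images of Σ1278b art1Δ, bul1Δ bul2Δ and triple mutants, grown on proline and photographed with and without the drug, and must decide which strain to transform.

Choose the host after repeating the imaging on 10 mM ammonium sulfate. Despite its attractively low TORC1 baseline, proline lets cycloheximide internalise Can1 without Art1 or Bul1/2, leaving nothing to rescue. Evidence for this is limited, so compare your two image sets. Omit arginine, lysine and histidine, which may recruit Art1. On ammonium, bul1Δ bul2Δ cells should retain surface Can1 after three hours in 50 µg/mL cycloheximide, making them the host for tagged Bul proteins. Test Art1 constructs separately in art1Δ cells with 5 mM arginine. Where proline is unavoidable, use ypt6Δ hosts and trigger with ammonium.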